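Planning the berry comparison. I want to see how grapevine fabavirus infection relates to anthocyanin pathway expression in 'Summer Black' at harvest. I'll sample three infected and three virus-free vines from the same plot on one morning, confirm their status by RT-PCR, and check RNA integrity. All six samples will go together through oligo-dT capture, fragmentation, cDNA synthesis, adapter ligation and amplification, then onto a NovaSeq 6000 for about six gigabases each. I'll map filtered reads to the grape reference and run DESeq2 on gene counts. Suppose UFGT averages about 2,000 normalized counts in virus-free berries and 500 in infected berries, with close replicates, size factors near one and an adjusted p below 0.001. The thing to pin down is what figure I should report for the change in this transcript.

The ratio of normalized counts is 500 to 2,000, or 0.25, and the question is whether processing could have produced it.

Capture, fragmentation, amplification and mapping all favour some transcripts over others. Here, however, the same transcript is compared within one cultivar, using integrity-checked RNA processed together, so those efficiencies largely cancel. To create this result, a bias would have to act fourfold on UFGT and follow infection status across all six libraries. Close replicates and counts in the hundreds to thousands make chance amplification effects an implausible explanation.

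Fabavirus RNA is polyadenylated and will be captured by oligo-dT, so it could take up some reads in infected samples. Those reads will not map to grape genes, and DESeq2 normalization corrects for any resulting loss of depth. Size factors near one indicate that little correction was needed.

The figure to report is about fourfold lower UFGT transcript abundance in infected berries, equivalent to a 75% reduction or a log2 fold change of about −2. It should be accompanied by the DESeq2 estimate's confidence interval, the adjusted p value and the sample size of three vines per group, and described as a difference associated with infection at harvest.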